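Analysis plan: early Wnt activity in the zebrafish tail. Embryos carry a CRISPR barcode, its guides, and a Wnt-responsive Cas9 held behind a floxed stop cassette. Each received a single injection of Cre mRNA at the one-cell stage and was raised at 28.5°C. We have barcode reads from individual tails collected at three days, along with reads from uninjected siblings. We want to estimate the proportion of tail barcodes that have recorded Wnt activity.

The usual approach is to induce once and count edited barcodes, which undercounts when a heat shock supplies CreERT2 too briefly to unlock most cells. That situation calls for many short heat pulses in 4-hydroxytamoxifen. These embryos received Cre mRNA at the one-cell stage, so active recombinase is present from early cleavage without heat or drug. We will therefore analyze the single induction as usual. For each tail, we will divide edited barcodes by all mapped barcodes, report the unmappable fraction separately, and use uninjected siblings to measure background.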